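In liquid atomic force microscopy (AFM), at least some exosomes and enveloped viruses measure taller and attach in greater numbers on poly-L-lysine/glutaraldehyde mica than on gold with an EDC/NHS-activated 1:1 carboxyl/methyl thiol monolayer. The exosomes' volume-equivalent diameter is about half as large on the gold, and further from their size by electron microscopy or light scattering. It is tempting to choose EDC/NHS for firm covalent attachment, then correct any flattening by calculating volume. That correction does not close the gap, so you risk substantially undersizing your sample.

The cause is unproven. Large particles could rupture on the monolayer, or it could simply retain smaller ones. Some exosomes are also flatter on it, but other membrane-bound particles have nearly the same height-to-width ratio on both surfaces, so similar shape does not guarantee similar size.

Use poly-L-lysine/glutaraldehyde mica by default.

1. Treat freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde, then 15 µL of exosomes or 50–100 µL of virus sample. Allow 30 minutes for each, rinsing with PBS at pH 7.2.
2. Keep the sample in PBS. One workable setup is tapping mode with a 0.12 N/m cantilever, within 24 hours.
3. A workable estimate of diameter in suspension is (D²H)^(1/3), where D is tip-corrected width at half height and H is height. Even on this mica, membrane-bound particles are only about two-thirds as tall as they are wide, and it is unproven that their membranes and stiffness are unchanged.
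4. If you want to keep your usual surface, apply equal volumes of one stock to it and to the coated mica, preparing each twice with a buffer-only blank. Image them identically, and compare counts per area, heights and widths. Size the stock by electron microscopy, since light scattering overweights large particles and can favor the wrong surface. If the surfaces agree and fit the stock, keep yours. Otherwise, use the one whose sizes fit the stock better.

The height and capture advantages disappear for at least one nonenveloped virus, but it measures wider on the EDC/NHS monolayer, possibly through clumping, so compare surfaces when the width or shape of rigid particles matters. The ranking is unknown for fully carboxylated or PEG-coated surfaces, poly-L-lysine alone and protein-free liposomes, so run the comparison there too. For exosomes and enveloped viruses, start with poly-L-lysine/glutaraldehyde mica.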